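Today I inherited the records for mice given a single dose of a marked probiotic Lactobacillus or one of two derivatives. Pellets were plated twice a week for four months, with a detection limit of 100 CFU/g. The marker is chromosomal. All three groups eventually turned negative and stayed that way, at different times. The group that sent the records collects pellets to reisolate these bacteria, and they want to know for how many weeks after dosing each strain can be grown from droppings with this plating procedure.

Do those long runs of blank plates need any follow-up? They would if I were being asked whether the mice had lost the bacteria. Strains can remain in intestinal contents long after fecal cultures turn negative, and a claim about final colonization would call for plating separate gut segments at necropsy, including those from negative animals.

But these people want to know how long they can grow the strains from droppings. Shedding is their outcome, and the records measure it directly with the procedure they will use. Bacteria that stayed in the cecum without showing up on a fecal plate would not change the answer, so necropsy is unnecessary.

I will do the ordinary analysis. For each mouse, I will record the last positive sample and the next sampling date, which bracket the end of detectable shedding. I will note any earlier gaps, plot the fraction of positive mice over time, and give the median duration and range for each strain. The table will be headed "Duration of detectable shedding," with the 100 CFU/g limit stated underneath.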